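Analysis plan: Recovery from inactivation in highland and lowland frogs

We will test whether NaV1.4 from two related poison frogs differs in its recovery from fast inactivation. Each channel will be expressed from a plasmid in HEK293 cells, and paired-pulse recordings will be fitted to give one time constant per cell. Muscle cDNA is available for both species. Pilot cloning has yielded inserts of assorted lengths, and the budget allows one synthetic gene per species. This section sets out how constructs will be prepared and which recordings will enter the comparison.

Both genes will first be recoded to share as few bases as practical with their native sequences, with the proteins unchanged. Variable insert lengths point to rearrangement in *E. coli*. Standard codon optimization can leave that problem in place, and could exhaust our budget without providing a channel to measure.

References will come from direct sequencing of cDNA amplicons. Each codon will become its most different synonym, after which new repeats, promoter-like motifs, GC extremes and rare-codon runs will be removed. We will minimize identity, defined as matching bases over coding length, verify both translations, and commission synthesis without supplier optimization.

Recordings will be eligible only if their plasmid preparation passes digestion and complete sequencing, and the clone remains intact on regrowth. These checks are essential because the approach has only narrow, qualitative support and no established identity threshold.

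Time constants will be compared between species using cells whose currents clearly exceed mock-transfected background. Low amplitude alone will not be classed as rearrangement, since intact frog constructs can express weakly.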